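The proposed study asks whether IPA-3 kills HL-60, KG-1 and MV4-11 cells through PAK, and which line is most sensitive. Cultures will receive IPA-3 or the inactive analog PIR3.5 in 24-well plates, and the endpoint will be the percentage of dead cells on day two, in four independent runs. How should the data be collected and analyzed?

Design. Each run will divide one culture per line, at 2×10^5 cells/ml, among DMSO, 20 μM PIR3.5 and 20 μM IPA-3 for 48 hours.

Control assessment. We will compare PIR3.5 with DMSO first. Although mild in most leukemia lines, it kills about 90% of HL-60 cells under this treatment, for unknown reasons, while IPA-3 kills about 30%. Analog death will not be subtracted or read as evidence of off-target IPA-3 action, because the compounds need not share side effects.

Sensitivity. Equal doses give different amounts of cell-associated IPA-3. We will therefore report killing alongside relative exposure, estimated by flow cytometry at one hour as treated minus untreated mean fluorescence (405 nm excitation, 450 nm emission), divided by cell volume.

Decisions. Where PIR3.5 stays near DMSO, it will count as a usable control, without proving PAK dependence. Where it kills substantially, we will set it aside, classify the mechanism as open, and test a second lot, then an unrelated PAK inhibitor and genetic depletion. We will accept a negative knockdown only if PAK2 Ser141 phosphorylation falls.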